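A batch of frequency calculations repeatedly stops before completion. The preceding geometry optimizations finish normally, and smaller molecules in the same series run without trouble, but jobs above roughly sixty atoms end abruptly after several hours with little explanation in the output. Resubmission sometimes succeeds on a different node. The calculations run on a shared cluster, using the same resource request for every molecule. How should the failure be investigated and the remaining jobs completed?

The likeliest cause is that the scheduler is killing the jobs for exceeding their memory allocation. Analytic frequencies need much more memory than optimizations, and an external kill leaves little in the output. Full scratch space comes next, followed by the wall-time limit, which a faster node might just beat.

Start with the scheduler's error file and accounting record. On Slurm, run sacct -j JOBID --format=JobID,State,ExitCode,MaxRSS,ReqMem,Elapsed,Timelimit,NodeList for failed and successful jobs.

An OUT_OF_MEMORY state or usage near the request points to memory. Try 32 to 64 GB on eight cores, with the program's own limit at about 75 percent of that. Gaussian's %mem is a total, whereas ORCA's %maxcore is per core. Write errors suggest scratch, so log free space during a run and request around 100 GB of local disk. For TIMEOUT, double or triple the time. If failures follow particular nodes, exclude those and send the job numbers to the administrators.

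Test the largest molecule first, then submit the rest as frequency-only jobs from the saved geometries, keeping the method, grid and solvent unchanged. Keep restart files on storage that survives the job. If any still fail, numerical frequencies split into batches of displacements take longer overall but need less memory, and an interruption costs only one batch.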